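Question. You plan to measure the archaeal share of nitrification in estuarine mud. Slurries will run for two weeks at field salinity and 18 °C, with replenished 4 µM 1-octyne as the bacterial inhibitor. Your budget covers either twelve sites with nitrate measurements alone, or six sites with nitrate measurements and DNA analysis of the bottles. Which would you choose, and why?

Model answer. The design uses an inhibited population as its zero. Disabling treatments often leave some activity, and a control that is silent in one setting may read high in another. Antibodies stripped of their sugars, for example, can seem inert with cell lines yet trigger considerable killing by donors' immune cells.

If bacteria keep working under octyne, their nitrate will be called archaeal, and differences in inhibition will pass for differences between communities. Nitrate alone cannot separate these explanations.

I would choose six sites. Even replenished octyne can leave substantial bacterial activity in stream sediment, which is grounds for suspicion in estuarine mud, though not proof. For every mud, I would run uninhibited, octyne, acetylene and no-ammonium bottles, and quantify bacterial and archaeal amoA marker genes before and after incubation. A bacterial increase accompanying nitrate production under octyne would indicate incomplete inhibition. I would then model all four treatments together, estimating the remaining bacterial activity site by site before calculating shares.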